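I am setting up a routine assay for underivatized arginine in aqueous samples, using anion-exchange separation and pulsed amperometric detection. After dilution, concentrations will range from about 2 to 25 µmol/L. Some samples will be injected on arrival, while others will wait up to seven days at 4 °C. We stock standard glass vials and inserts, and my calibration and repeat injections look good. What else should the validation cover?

Your first priority is to find out whether the containers add signal. Arginine elutes very early, and new, unwashed glass can give a peak at almost the same time. Repeat injections will agree even when both substances are being integrated together.

1. Fill glass vials, glass inserts and polypropylene vials with pure water. Analyze one set now and another after seven days at 4 °C.
2. Express each peak as apparent arginine, b. Glass may give under 1 µmol/L initially and a few µmol/L after a week, but these estimates rest on little evidence, so rely on your own blanks.
3. Require the true in-vial concentration to exceed 20b for a bias below 5%. If b is 2 µmol/L, your whole range fails, and fresh standards will not fix it.
4. Adopt polypropylene throughout. A slight, stable negative signal may appear.
5. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Repeat the stored blanks, because washing is not known to protect during storage.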